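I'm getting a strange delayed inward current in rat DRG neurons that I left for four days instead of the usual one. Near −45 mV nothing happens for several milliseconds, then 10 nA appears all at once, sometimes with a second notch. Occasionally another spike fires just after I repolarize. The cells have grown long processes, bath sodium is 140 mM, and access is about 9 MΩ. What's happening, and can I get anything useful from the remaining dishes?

You're losing space clamp. The long processes fire unclamped action potentials, producing the delay, notch and late spike. Access makes it worse, since 10 nA through 9 MΩ implies a nominal 90 mV error before compensation.

To rescue the dishes, lift the cells with brief, mild trypsinization, triturate gently, replate on coated coverslips and record from round cells within two to eight hours. Lower sodium to about 30 mM using choline or NMDG, get access below 4 MΩ, and compensate 80%. Currents should then grow smoothly across 5 mV steps.

If replating fails, use the rest for current clamp with a potassium internal, or for immunostaining. Don't extract gating parameters from the escaped traces, and keep day four data separate, because channel expression changes in culture.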